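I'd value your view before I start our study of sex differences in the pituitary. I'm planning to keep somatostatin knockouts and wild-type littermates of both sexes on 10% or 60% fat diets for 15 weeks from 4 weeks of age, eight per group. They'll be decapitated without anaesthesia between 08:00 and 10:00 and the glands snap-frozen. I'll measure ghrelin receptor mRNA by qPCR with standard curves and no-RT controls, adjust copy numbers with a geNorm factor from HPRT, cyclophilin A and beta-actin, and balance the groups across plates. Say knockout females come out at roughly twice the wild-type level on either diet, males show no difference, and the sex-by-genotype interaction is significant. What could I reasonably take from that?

The comparison is well set up. Littermates limit background differences, a fixed morning window and quick decapitation limit variation from time of day and stress, and balancing the plates keeps run effects apart from group effects. The significant interaction matters too, because it directly tests whether the genotype effect differs between the sexes.

Since your values are ratios, I'd ask whether the denominator could be moving. Diet and hormones can shift reference genes, but what would it take to produce your pattern? The geometric mean of all three would have to fall by about half in knockout females, on both diets, while holding steady in knockout males. A diet effect shared by the genotypes would cancel out. If just one reference halved, your target would rise only about 1.26-fold. That one gene would need to drop eightfold to explain a doubling, which would be obvious in the geNorm stability values. And three genes serving purine salvage, protein folding and the cytoskeleton are unlikely to halve together in just those animals. I'd trust the normalisation.

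As for the biology, seeing a similar rise at 10% and 60% fat suggests that the effect doesn't require high-fat feeding. The male result means no detectable change, and with eight per group its confidence interval will tell you how large a small effect could still be. You are measuring transcript in whole glands after lifelong somatostatin loss, so the finding would leave the responsible cells and the route open, with greater ghrelin responsiveness a sensible hypothesis to follow up.

You could reasonably conclude that losing somatostatin affects pituitary ghrelin receptor mRNA in a sex-dependent way, roughly doubling it in females on either diet with no detectable change in males. That supports somatostatin normally restraining its expression, directly or indirectly, more strongly in females.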